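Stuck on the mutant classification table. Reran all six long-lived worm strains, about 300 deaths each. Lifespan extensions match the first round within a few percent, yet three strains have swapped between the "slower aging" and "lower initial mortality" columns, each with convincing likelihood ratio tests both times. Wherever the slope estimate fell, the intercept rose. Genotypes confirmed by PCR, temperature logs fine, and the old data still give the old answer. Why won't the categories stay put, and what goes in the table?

The categories most likely move because your data pin down lifespan much better than they separate the two Gompertz parameters. Slope and intercept estimates are strongly negatively correlated, so a shallower slope with a higher intercept gives nearly the same lifespan, and a few early or late deaths can tip the balance. Extra early deaths in a mutant mimic slower aging. Your strains are probably fine.

The likelihood ratio tests look convincing because they assume independent worms and an exactly Gompertz curve. Plate and batch variation break the first assumption, and late-life mortality levelling off breaks the second. Also, one parameter reaching significance while the other misses doesn't show that only one changed.

To check, plot each round's joint confidence regions for the differences from its own control, bootstrapping whole plates. Long, overlapping diagonal regions mean the split is unresolved, while separated ones suggest real batch differences or poor fit. Even tight regions omit variation between batches. Compare the rounds' slope effects using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), where Δb is mutant minus control slope, and likewise for log intercepts. Then try a logistic mortality model, delayed entry and censoring the longest lives, and see whether the labels change again.

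In the table, replace the two columns with lifespan extension and Cox hazard ratio as the main results, then slope ratio and intercept ratio, each with intervals and shown for both rounds. Describe the three switchers as "long-lived, parameter change unresolved", and the others as provisionally consistent if their effect sizes also match, since two rounds can agree by chance. Reporting fitted mortality at a midlife age gives a steadier comparison than the intercept. If the classification is essential, add several independent batches, which will help more than enlarging one. Classify a strain only when its effect recurs with similar direction and size.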